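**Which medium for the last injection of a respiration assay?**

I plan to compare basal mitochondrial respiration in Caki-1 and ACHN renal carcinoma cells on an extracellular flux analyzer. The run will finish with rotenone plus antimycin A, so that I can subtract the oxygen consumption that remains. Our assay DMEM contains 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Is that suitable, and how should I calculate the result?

**Best answer**

Yes, that medium is suitable.

These inhibitors can mislead you when they serve as a positive control for MitoSOX. In some renal carcinoma lines, a 4–6 hour treatment barely brightens that dye with glucose present, yet brightens it greatly in glucose-free medium, which does little alone. Labs disagree on this, so MitoSOX users should compare vehicle and inhibitors in both media, counting only live cells.

Your instrument measures oxygen. Rotenone blocks complex I and antimycin A blocks complex III with glucose present, and the sensor reports the resulting fall in respiration however much superoxide accumulates. Removing glucose would only change the basal metabolism you want to compare. Follow the ordinary procedure:

1. The day before, seed replicate wells of each line to give an even monolayer, leaving cell-free wells for background correction. Hydrate the sensor cartridge overnight.
2. Warm your assay DMEM to 37 °C and confirm that its pH is 7.4.
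3. Wash the cells into it and hold the plate for 45–60 minutes at 37 °C without added CO₂.
4. Load the ports to deliver a final concentration of 0.5 µM of each inhibitor, the usual starting dose for respirometry, and calibrate the cartridge.
5. Record three baseline cycles, inject, and record three more. Oxygen consumption should drop to a low plateau.
6. For each well, subtract that plateau from the last baseline rate. The difference is basal mitochondrial respiration.
7. Divide by the well's cell count, since the lines may grow at different rates, and repeat with independent cultures on other days.

Keep the 10 mM glucose and run the plate as you planned.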